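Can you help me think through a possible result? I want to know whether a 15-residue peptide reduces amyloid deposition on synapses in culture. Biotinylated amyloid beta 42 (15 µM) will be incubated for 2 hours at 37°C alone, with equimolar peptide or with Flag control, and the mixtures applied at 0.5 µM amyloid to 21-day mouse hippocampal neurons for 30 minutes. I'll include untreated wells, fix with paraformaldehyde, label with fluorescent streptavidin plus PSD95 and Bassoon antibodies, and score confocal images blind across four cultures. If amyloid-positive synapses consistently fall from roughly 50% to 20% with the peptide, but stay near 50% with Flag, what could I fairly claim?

I'd start with what this staining relies on. Streptavidin detection works best on stable, fixable ligands with exposed biotin, so that fluorescence follows the amount bound. Amyloid beta has amines for fixation and usually carries its tag on the flexible N-terminus, but it is a changing mixture of assemblies. Could the peptide bury the biotin while leaving the amyloid on synapses? It would have to hide enough tags to push 60% of the positive synapses below threshold. With many tags per assembly, and streptavidin's very tight binding, that seems a less likely explanation than reduced binding for a peptide this small. An amyloid antibody against an epitope away from the peptide's binding site would be a useful confirmation.

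Next I wonder about carryover, since the neurons also receive up to 0.5 µM peptide. It might occupy amyloid binding sites on the cells, and Flag would not reveal that. To explain the drop, though, it would need roughly submicromolar affinity for a large share of those sites, and nothing here suggests that. It has a much better opportunity to act on amyloid during two hours together at thirty times the concentration. Even if it did compete at the cell surface, less amyloid would really be deposited, so this affects the mechanism and leaves your question intact. Treating neurons with peptide separately, or adding it to preformed amyloid at application, would help explore that distinction.

I think you could fairly claim that co-incubation with the peptide reduces amyloid beta 42 deposition on cultured hippocampal synapses, from about 50% to 20% scored positive, a relative fall of about 60% that Flag does not reproduce. I would keep the claim to this 30-minute exposure, since it does not yet show which assemblies changed, whether existing deposits can be removed, or whether synaptic function is protected.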